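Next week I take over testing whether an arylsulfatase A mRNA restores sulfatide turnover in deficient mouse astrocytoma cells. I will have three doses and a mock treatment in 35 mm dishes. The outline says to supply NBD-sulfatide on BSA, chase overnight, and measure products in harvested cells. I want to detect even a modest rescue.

I should load with FuGENE HD and save the chase medium. Sticking with BSA would cost me two-thirds to three-quarters of the cell-associated label in this line, which I cannot spare at the lowest dose. My mix per dish will be 5 nmol NBD-sulfatide dissolved in 1.5 µL methanol, plus 1.5 µL FuGENE HD.

Human fibroblasts give much weaker product signals in extracts than in medium, and my cells could behave similarly. I will therefore measure rescue in the medium and keep analyzing cell extracts until I have located the bulk of the products.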